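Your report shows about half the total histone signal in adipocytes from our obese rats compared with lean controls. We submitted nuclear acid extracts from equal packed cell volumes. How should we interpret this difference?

My best bet is that you submitted fewer nuclei from the obese rats. Their adipocytes are larger, and just a 26% increase in diameter doubles cell volume, halving the cells per millilitre. The difference therefore doesn't establish that each cell contains less histone.

Extra lipid may also reduce recovery by trapping nuclei in the floating fat. To distinguish these, measure DNA in the starting suspensions and nuclear pellets. Half the starting DNA with similar histone per DNA points to cell number, while a lower percentage recovered points to preparation losses. If no material remains, estimate cell volumes from histology.

Next time, match samples by DNA and digest equal amounts of histone. If you're losing nuclei, try homogenising whole adipocytes directly in 0.33 M sulfuric acid and removing the oil afterwards, checking on a split sample that this suits rat cells. You can still compare modifications now as percentages of each peptide's total, treating those near the detection limit cautiously.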